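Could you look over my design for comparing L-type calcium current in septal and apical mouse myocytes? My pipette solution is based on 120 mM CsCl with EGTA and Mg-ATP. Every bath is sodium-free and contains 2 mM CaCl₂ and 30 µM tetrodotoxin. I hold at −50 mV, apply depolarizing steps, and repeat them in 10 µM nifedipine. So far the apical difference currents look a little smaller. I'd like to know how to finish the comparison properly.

The tetrodotoxin in every bath is the detail that matters here. Together with your −50 mV holding potential, it keeps Na⁺ channels out of both halves of the subtraction.

A Cs⁺ pipette and a Na⁺-free bath do cause trouble when the target is Ca²⁺ entry through Na⁺ channels. Cs⁺ leaves through the same pores, so the tetrodotoxin-sensitive trace contains opposing currents, and apical cells can seem to have no Ca²⁺ entry. Impermeant N-methyl-D-glucamine must then replace the Cs⁺. Your Na⁺ channels are blocked and inactivated throughout, so keep the Cs⁺, which usefully suppresses K⁺ currents, and run the conventional protocol.

1. Wait the same interval after break-in for every cell, then note capacitance and compensate series resistance.
2. Pulse to 0 mV every ten seconds until the amplitude is steady. Rundown is your main hazard, because subtraction counts lost current as drug-sensitive current and unequal delays can bias the groups.
3. From −50 mV, apply 300 ms steps from −40 to +40 mV in 10 mV increments, allowing recovery between them.
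4. Add nifedipine, protected from light, wait for steady block, and run the series again.
5. Subtract the nifedipine traces from the controls, measure each inward peak, and divide by capacitance.
6. Review the individual current–voltage curves, excluding cells with unstable leak or access by criteria set beforehand. Expect the largest current at roughly 0 to +10 mV.
7. Alternate septal and apical cells from each heart, using the same solutions and temperature, and compare the curves with the animal included in the statistical model.

If the apical values remain lower, you can read that as lower L-type current density at the apex.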